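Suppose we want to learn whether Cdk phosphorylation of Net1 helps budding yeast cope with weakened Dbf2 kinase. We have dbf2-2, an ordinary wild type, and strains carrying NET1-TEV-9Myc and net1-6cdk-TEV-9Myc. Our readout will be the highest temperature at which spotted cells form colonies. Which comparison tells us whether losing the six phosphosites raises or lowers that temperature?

Let m equal 1 when the substitutions are present and t equal 1 when the tag is present, with each otherwise 0. The four possible growth limits in dbf2-2 cells can be written as

T(m,t) = T(0,0) + am + bt + cmt.

We want a, the effect of the substitutions. The tag contributes b, and c appears only when one protein carries both.

Comparing the tagged mutant with plain dbf2-2 gives a + b + c. Using the tagged wild type as the reference gives a + c. Even showing that b is zero says nothing about c. If c opposes a and is larger, the apparent interaction reverses.

Isolating a therefore requires T(1,0), the untagged mutant. Transfer only the substitutions scarlessly into native NET1, sequence the whole gene through its stop, and cross to dbf2-2. Spot several doubles beside single-mutant siblings at temperatures bracketing their limit. Positive a means suppression.

Expect suppression, although the tagged allele reportedly enhances the defect. That contrast rests partly on unpublished observations, and measuring all four genotypes lets you estimate c yourself.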